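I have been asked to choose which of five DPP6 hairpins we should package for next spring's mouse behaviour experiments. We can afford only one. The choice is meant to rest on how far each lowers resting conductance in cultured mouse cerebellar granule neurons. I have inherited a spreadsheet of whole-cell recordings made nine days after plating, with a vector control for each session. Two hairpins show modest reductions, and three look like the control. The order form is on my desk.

Before I order anything, I need to know whether those three really failed. On day 9 these cells are still developing electrically. They stabilise at around two weeks, when losing DPP6 changes conductance much more, so a good hairpin could look inert in this spreadsheet. The session controls handle drift, but neither they nor dividing by capacitance can supply an effect that was not there yet.

So I will keep all five and record on days 14–18 from plating. That means arranging feeding and spare coverslips now, and plating extra preparations if I need more cells.

I have not used this culture protocol, and the timing evidence is only qualitative. I will pilot control and knockdown cells near days 10, 14 and 18, looking for strong repetitive firing without sodium channel blockers and level resting potential and input resistance in controls. Then I will fix the window, interleave everything and calculate G = ΔI/ΔV from small steps near rest.

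The ranking may hold, and good hairpins may tie near a conductance floor. I will check that hairpin-resistant DPP6 rescues my candidate before ordering.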